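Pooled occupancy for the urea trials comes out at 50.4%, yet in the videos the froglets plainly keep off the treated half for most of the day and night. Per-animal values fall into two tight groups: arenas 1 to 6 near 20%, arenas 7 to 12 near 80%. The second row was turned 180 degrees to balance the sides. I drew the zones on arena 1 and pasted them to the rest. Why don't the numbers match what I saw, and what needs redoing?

Your zone labels are almost certainly reversed in arenas 7 to 12. Turning that row moved the treated half to the opposite side, but the pasted zones kept the orientation of arena 1. The 80% in that row is therefore time on the untreated half, and averaging it with the first row's 20% gives about 50%. Corrected, both rows should show roughly 20% on urea, which matches the avoidance you saw.

To confirm, open one video from the second row with the zones overlaid, and compare the zone labelled treated with your record of where the urea went. Base the correction on that record for all twelve arenas, so it is independent of the froglets' behaviour.

Only the analysis needs redoing. Keep the original export, swap the labels in arenas 7 to 12, and check that each pasted outline and midline fits its arena. Then recalculate from the existing tracks, including entries, latencies and any statistics or figures. You only need to retrack if an outline cut off part of an arena. If you can't edit the zones, subtracting those six occupancies from 100% works, provided the two halves account for all scored time.

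Keep rotating the second row, because avoidance in both orientations is good evidence against a room bias. Next time, mark each treated end where the camera can see it but the froglets can't.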